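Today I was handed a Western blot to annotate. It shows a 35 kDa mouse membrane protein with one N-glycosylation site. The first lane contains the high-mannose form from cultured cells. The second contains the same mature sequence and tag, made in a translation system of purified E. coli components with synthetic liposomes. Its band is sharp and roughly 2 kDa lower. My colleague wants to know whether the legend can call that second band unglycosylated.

A rushed answer of "possibly trimmed, needs more digests" would attach a doubt to this figure that the sample does not warrant.

I can see why the thought occurs to me. When a protein has received a glycan and then lost most or all of it, a low band might still carry a sugar. Even the one GlcNAc left by Endo H can hold a membrane protein of this size slightly above its PNGase F product. For such a sample, I would run those two digests together to learn whether the gel could separate them.

But the second lane came from purified bacterial translation components and synthetic lipid. That mixture contains neither an oligosaccharyltransferase nor a lipid-linked sugar donor. No N-glycan was ever attached, so there can be no remnant. The label follows from how the protein was made, whatever the resolving power of the gel.

I will therefore annotate it in the normal way.

1. I will match the lane order to the loading record and mark the ladder positions.

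2. I will check that the cell-free band lies in a reasonable place for the full-length product, remembering that membrane proteins often migrate somewhat differently from their calculated mass.

3. I will label the upper band "high-mannose form" and the lower band "unglycosylated, cell-free product". A separation of around 2 kDa is reasonable for one high-mannose glycan.

4. I will name the translation system in the legend, so that readers can see the basis for the assignment. I will avoid "deglycosylated", since that would imply that something had been removed.

5. I will describe the size difference as apparent and will not convert it into a count of sugar residues.

Then I can return the figure and tell my colleague that "unglycosylated" is correct. It needs no further enzyme treatment or new gel.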